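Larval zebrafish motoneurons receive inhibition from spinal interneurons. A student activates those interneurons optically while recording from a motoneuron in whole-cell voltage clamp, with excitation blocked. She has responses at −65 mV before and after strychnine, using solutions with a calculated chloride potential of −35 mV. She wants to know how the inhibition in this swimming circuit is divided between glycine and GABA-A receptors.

Parallel conductances add their currents:

I_control = g_gly(V − E_gly) + g_GABA(V − E_GABA).

Strychnine leaves only the second term, so subtraction isolates the first. Either term disappears at its own reversal, however large its conductance. In some dialysed neurons these reversals lie 10–15 mV apart and as much as 30 mV negative to ECl, so −65 mV could conceal a component.

Differentiating either term, with g locally constant, gives dI/dV = g. The unknown reversal drops out.

She should therefore evoke responses at 10 mV intervals from −105 to +15 mV in each motoneuron, before and during strychnine, and confirm that gabazine removes the rest. After baseline subtraction, she averages a fixed, stated window and corrects voltages for junction potential and series resistance. She then fits splines, subtracts at matched voltages, and uses slopes at −60 mV to calculate g_GABA/(g_GABA + g_gly).

Results differ among laboratories, and fish may show no separation. Her zero crossings will tell her: if they agree, current ratios are enough.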